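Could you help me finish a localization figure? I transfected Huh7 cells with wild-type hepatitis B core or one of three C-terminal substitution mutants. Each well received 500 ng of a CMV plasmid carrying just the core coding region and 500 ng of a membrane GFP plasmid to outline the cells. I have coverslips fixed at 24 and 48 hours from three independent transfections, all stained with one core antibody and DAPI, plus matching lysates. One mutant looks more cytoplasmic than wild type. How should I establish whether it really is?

A hasty verdict would dismiss your cytoplasmic mutant as an artifact of the 1:1 cotransfection and send you back to repeat usable work. That worry applies when the second plasmid supplies hepatitis B polymerase, which tends to hold core in the cytoplasm and is best started below one-fifth of the core plasmid mass. Your second plasmid makes membrane GFP, and your first makes only core. These cells have no viral polymerase, so keep the mixture and analyze the coverslips in the ordinary way.

1. Have someone code the slides. Choose fields in the DAPI channel, and collect images at fixed settings that avoid saturation.

2. Use DAPI to locate each nucleus and GFP to find the cell edge. Set the threshold for core positivity against untransfected cells.

3. Classify about 500 positive cells per sample as mainly nuclear, mainly cytoplasmic or mixed. Divide each count by the number scored.

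4. Compare each mutant with wild type from the same transfection and fixation time. Wild-type core can be substantially nuclear early or at low expression, so your own slides provide the reference. Keep the two time points separate.

5. Blot the lysates for core and a loading control. Core tends to become more cytoplasmic as it accumulates, so the comparison is clearest when expression is similar.

6. Plot the three paired differences between mutant and wild type, with their mean and confidence interval. The transfection is the unit of replication.

7. Support any shift by fractionating a fresh set of cells and blotting for core and compartment markers. This may miss a small change that imaging detects.

If the difference recurs at comparable expression, report that the mutant is more cytoplasmic than wild type when core is the only viral protein expressed.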